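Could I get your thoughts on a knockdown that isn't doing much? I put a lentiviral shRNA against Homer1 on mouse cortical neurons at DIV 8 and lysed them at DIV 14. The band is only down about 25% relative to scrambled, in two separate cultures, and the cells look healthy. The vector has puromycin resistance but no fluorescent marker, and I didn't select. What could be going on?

My best bet is that only some of the neurons were transduced. A 25% drop could be excellent knockdown in a third of the cells, and without a marker you can't tell that from weak knockdown in all of them.

The quickest check is to stain sister coverslips for Homer1 and MAP2. A mixture of depleted and normal neurons points to delivery, while uniform, slight dimming points to the hairpin or timing. You can also give spare wells puromycin at about 1 µg/mL for two to three days, starting three days after infection, with an uninfected well to confirm killing. If coverage is low, try three and ten times more virus, concentrated if necessary, with matched scrambled controls.

Next is a weak hairpin. If most cells are transduced but qPCR shows little loss of mRNA, test three or four others. Check that the target sequence is in mouse Homer1b/c, the usual band near 45 kDa, since a hairpin specific to Homer1a would spare it.

Finally, six days may be too short to clear the existing protein. That would show as a large fall in mRNA with little change on the blot.

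For the next culture, I'd infect at DIV 4 with three doses and collect RNA and protein at DIV 14. If you need DIV 8 and coverage stays low, try fresh hyaluronidase at 10 to 30 U/mL with the virus for at least 48 hours, to loosen the matrix that can shield maturing neurons. It may affect synapses, so treat scrambled wells identically and check that it doesn't shift Homer1 itself. If you end up recloning, choose a backbone with GFP.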